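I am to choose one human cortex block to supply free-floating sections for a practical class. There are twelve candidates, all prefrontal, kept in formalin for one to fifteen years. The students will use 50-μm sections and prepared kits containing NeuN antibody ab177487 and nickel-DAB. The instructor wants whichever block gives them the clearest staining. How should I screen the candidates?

I will be comparing samples with different histories through a single recognition site. Wherever such a site gets covered, plenty of target can look like very little. The membrane protein mouse TMC1 takes up little surface label despite reaching the cell surface, probably because the reactive groups are tucked away.

Here, cross-linking may hide NeuN in the older blocks. This antibody can fail after five years in formalin, when ab104224 still works. Experience varies between laboratories, so anyone counting neurons should check both.

But masking misleads only when staining is taken to mean abundance, and my question is about the staining itself. A block that stays blank with this kit is useless to the class, however many neurons it holds. I will stain sections from all twelve together, following the kit's protocol, and choose the clearest.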